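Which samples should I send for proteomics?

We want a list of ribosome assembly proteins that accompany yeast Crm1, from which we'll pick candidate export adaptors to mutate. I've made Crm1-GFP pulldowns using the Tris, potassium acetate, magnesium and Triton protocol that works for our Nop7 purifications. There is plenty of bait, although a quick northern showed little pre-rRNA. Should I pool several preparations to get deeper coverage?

Remake them before paying for proteomics. That buffer can lose every pre-ribosome from Crm1 while working nicely for assembly factors, and pooling won't restore lost partners. Lyse in phosphate/NaCl buffer containing EDTA, fluoride, vanadate, protease inhibitors and 0.5% NP-40, then dilute to 0.2% NP-40 for binding and wash at that concentration. No extra Ran is required. Changing only the detergent may fail. This advice has limited, qualitative support, so test both complete buffers on one extract, looking for 35S, 27S and 20S. Submit samples only once the known pre-40S and pre-60S cargoes are recovered.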